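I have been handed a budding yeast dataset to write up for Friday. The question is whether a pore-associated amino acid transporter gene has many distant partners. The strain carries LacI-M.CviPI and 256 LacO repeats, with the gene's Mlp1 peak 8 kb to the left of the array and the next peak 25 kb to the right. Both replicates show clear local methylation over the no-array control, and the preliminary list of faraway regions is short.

I should finish the standard analysis and, if the list stays short, report that this locus has few detectable distant partners. There is no reason to build another strain first.

A sparse list would be suspect if the array sat within about 3 kb of a pore attachment site. Chromatin there is probably held too still for the enzyme to reach many partners, and counts can fall several-fold or more with no loss of local signal. Here the nearest anchor is 8 kb away, and the one on the other side is farther still. The array is already where I would put it for a broad search.

So I will tally reads in each nucleosome-depleted region and compare them with the control, keeping log2 fold changes above 0.7 with adjusted P below 0.05. Anything on another chromosome or more than 30 kb out goes in the long-distance table. Friday's summary will state that total, the 8 kb spacing and the growth conditions. If we want to pursue a particular pair, I will confirm it by targeted 3C.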